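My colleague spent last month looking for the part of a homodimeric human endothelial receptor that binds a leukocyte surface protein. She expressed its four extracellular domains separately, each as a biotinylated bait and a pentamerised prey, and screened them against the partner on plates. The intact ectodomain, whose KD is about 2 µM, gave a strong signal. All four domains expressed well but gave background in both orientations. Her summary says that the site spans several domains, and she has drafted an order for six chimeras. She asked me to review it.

Most people would go on to chimeras, saving surface plasmon resonance (SPR) for confirming a hit. I would first run all four negative domains by SPR, because a domain can fail as both bait and prey yet bind on a chip with nearly intact affinity.

Cutting up the receptor can disrupt its dimer, and pentamerisation need not restore it. Fragments might pair again on a chip, or the absence of washes might matter. Neither explanation is established, and the evidence is too thin to say how often SPR recovers binding. She can check with the baits she already has.

1. Capture about 150 response units of biotinylated tag-only reference on a streptavidin chip. Load each domain and the intact ectodomain to reference capture × construct mass / reference mass.
2. Gel-filter the partner, preferably a monomeric form, immediately before use. Aggregates and multimers exaggerate affinity.
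3. Inject about 0.2 to 20 µM, using 20 µl/min for equilibrium and 100 µl/min for kinetics.
4. Fit reference-subtracted plateaus to R = Rmax × C / (KD + C), where C is partner concentration. Compare KD and dissociation rate with those of the immobilised intact ectodomain.
5. Compare fitted Rmax with captured response × partner mass / fragment mass. A shortfall with normal KD suggests that only some molecules are active.
6. Retest negatives at higher density with a matched reference, as a precaution.
7. Confirm that duplicate injections superimpose after regeneration, and repeat with independent preparations.

Specific, saturable binding near 2 µM would place the main site in that domain, although it would not show that dimerisation is unnecessary. If all four fail again, she should check folding and oligomeric state, then try adjacent pairs and forced dimers. For now, the order should wait, and her summary should say only that binding was not detected on plates.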